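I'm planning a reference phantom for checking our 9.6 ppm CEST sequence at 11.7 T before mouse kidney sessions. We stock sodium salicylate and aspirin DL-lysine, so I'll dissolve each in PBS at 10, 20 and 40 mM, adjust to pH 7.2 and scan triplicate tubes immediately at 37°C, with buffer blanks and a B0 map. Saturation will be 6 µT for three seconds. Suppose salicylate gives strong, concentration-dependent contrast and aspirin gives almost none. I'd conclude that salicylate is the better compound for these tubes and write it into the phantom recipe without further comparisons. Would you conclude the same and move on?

Contrast near 9.6 ppm comes from salicylate's phenolic proton, which is hydrogen-bonded to the neighbouring carboxylate. That bond moves it far from water and slows its exchange enough for saturation at a few microtesla to work. In aspirin, the phenolic oxygen is acetylated, so the proton is absent, and lysine's amine protons lie much closer to water. Almost no contrast from fresh aspirin is what the chemistry predicts.

Why might aspirin be considered a CEST agent at all? In an animal, esterases rapidly convert it to salicylate, so a freshly made tube would understate its performance after injection. Ranking agents in buffer predicts their behaviour in vivo only when the molecules stay unchanged. Does your conclusion rely on that? It does not, because you are choosing what to put in tubes of PBS, and you are testing exactly that. The mouse sessions that follow do not change what the phantom must do.

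Would waiting give aspirin a fairer chance? It hydrolyses slowly in buffer, so its signal would grow with storage. But a drifting signal is a defect in a reference, and complete hydrolysis would merely supply the salicylate you could have weighed out directly. A time course could not reverse the choice.

Could the salicylate result be an artefact? At 11.7 T, the offset is about 4.8 kHz, while 6 µT corresponds to about 255 Hz, so direct water saturation should be small, and the blanks account for it. The B0 map addresses frequency errors, and PBS has no semisolid pool to produce magnetisation transfer. Matched pH and temperature exclude unequal exchange conditions, while concentration dependence across triplicates makes a bad tube or position effect implausible.

Given that outcome, I would draw the same conclusion. Write sodium salicylate into the recipe at the pH, temperature and saturation settings you tested, and move on.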